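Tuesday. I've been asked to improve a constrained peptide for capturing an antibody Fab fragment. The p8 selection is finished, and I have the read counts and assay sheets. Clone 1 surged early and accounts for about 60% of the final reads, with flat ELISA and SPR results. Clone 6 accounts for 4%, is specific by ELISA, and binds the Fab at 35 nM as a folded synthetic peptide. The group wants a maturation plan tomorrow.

Most people would take the best confirmed binder straight into p3 libraries. Is there any reason for me to do otherwise? There would be if my best Kd were tens of micromolar or worse. In that range, an early winner with flat assays may be binding below their detection limits, sustained by p8 avidity, and could prove the better parent. I would then test it by competition and mutational selection and explore its unvaried loops before leaving p8.

Clone 6 binds at 35 nM, roughly a thousand times tighter than that range. I already have a suitable parent, so the usual choice stands and clone 1 can be archived.

Tomorrow I'll propose putting clone 6 on monovalent p3, verifying an ELISA signal above twice background, and softly randomizing its binding loops. Each base will be 70% parental and 10% each of the others. Once that library has been panned, we'll make and fold several descendants and compare them with clone 6 by SPR, as phage signals alone won't establish an improvement.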